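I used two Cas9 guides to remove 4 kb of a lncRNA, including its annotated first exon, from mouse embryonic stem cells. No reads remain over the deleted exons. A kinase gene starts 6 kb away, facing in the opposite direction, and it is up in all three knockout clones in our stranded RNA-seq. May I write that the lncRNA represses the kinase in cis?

That claim needs another look at your alignments. Your cut may have removed the end of an unannotated antisense RNA while leaving its promoter. That RNA would travel toward the kinase on the kinase's own strand, adding counts without activating its promoter.

Start by displaying unique reads as separate plus and minus tracks for wild-type and knockout cells, spanning both flanking genes at a scale that shows low coverage. Find transcripts on either strand that begin in retained DNA and normally stop between your guides. Then see whether they fade out before the next gene in the knockouts.

For any that continue, test strand-specific counts between genotypes in retained windows on each side of the cut. Convert them to reads per kilobase per million mapped reads for comparison with the kinase's increase. Seek a joined transcript by de novo assembly and verify it with long reads.

If it is there, write that this allele raises kinase counts and that normal regulation remains unknown. Nobody can predict the extension's contribution from present evidence, but reinserting a terminator would test it. If adequate coverage shows no extension, you still need to distinguish the RNA from its transcription and its DNA.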